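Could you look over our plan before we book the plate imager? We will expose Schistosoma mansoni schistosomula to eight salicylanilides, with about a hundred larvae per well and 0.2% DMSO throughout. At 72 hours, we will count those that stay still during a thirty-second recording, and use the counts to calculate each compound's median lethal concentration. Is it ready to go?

I would change one thing. You observe a step on the way to your endpoint, then name the result after the endpoint itself. Such shortcuts exaggerate success, because the first requirement can be met while a later one is not.

Plant geneticists meet this when scoring DNA repair. Chromosomes that seem intact early in meiosis can fragment later, probably because the broken pieces were being held against their sister copies.

Your still larvae could likewise look finished without being so. That would make your lethal concentrations too low, and might reorder the compounds.

In juvenile Fasciola, the salicylanilide niclosamide can leave most parasites motionless but alive for three days, at about a thousand times its motility IC50. Neither the depth nor the potency of paralysis measures killing there. I only suspect the same in your larvae, so test it. After the last recording, wash the same wells and stain with fluorescein diacetate and propidium iodide, having validated the conditions on untreated and heat-killed schistosomula. Still larvae that are green without red would confirm the problem. Calculate lethal concentrations from staining alone, and label the video results as motility inhibition.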